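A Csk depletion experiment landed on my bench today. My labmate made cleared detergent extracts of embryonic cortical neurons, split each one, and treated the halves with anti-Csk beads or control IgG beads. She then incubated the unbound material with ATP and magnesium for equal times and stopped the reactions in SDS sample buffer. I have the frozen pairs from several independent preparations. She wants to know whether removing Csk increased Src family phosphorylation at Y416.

My first question is whether the entire sample represents the kinase that could respond. When Csk is knocked down in living cortical neurons, it may not. Csk works mainly at the plasma membrane, and unaffected Fyn around the nucleus probably dilutes the local rise. For that experiment, I would biotinylate intact cells and compare pY416 in an SDS-free streptavidin pull-down with its input.

Here, though, Csk was removed after the cells had been dissolved. The reaction took place in a mixed extract, with no perinuclear compartment keeping some kinase apart from Csk. An aliquot of each tube is therefore a fair sample, and an ordinary western answers her question.

1. I will heat the samples and run a dilution series to find loads within the linear range of each antibody.
2. I will blot for Csk to confirm that the specific beads removed it and the IgG beads left it behind.
3. I will load equal fractions of each depleted reaction and its control side by side, then check transfer with a total protein stain.
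4. I will probe for pY416 and measure total Src and Fyn in a second channel or on duplicate blots. This matters because the beads could have carried away some kinase.
5. I will subtract background and divide pY416 by the total kinase signal, using the same procedure in every lane.
6. I will divide each depleted value by its matched IgG value and test the log ratios against zero with a one-sample t test. Each independent preparation counts once.

I will report the fold change with its confidence interval and call it Src family phosphorylation, because the antibody cannot tell Src from Fyn. If the ratio sits tightly around one, I will accept that depletion had little effect under these reaction conditions.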